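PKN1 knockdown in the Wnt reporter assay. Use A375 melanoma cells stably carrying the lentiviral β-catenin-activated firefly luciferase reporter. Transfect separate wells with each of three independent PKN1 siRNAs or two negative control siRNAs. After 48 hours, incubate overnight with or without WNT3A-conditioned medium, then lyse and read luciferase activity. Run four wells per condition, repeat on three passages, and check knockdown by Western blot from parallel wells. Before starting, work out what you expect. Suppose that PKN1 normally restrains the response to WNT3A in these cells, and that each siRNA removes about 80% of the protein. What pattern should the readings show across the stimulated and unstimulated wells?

WNT3A should raise luciferase well above baseline in every group, and the stimulated readings should be higher with all three PKN1 siRNAs than with either control. Unstimulated wells should stay low, with at most a small rise after knockdown, and the two controls should agree.

The reporter depends on β-catenin reaching the nucleus. Without added ligand, the destruction complex keeps free β-catenin scarce, so removing a brake has little signal to amplify. Once WNT3A stabilises β-catenin, cells with only a fifth of their PKN1 should respond more strongly, although the degree of knockdown does not predict the fold increase. Silencing normally lasts several days, which covers the overnight stimulation.

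Could an off-target effect give the same pattern? It could for one siRNA, but three independent sequences would each have to hit something that pushes the reporter the same way, while both controls did not. That is unlikely. A consistent increase across the three passages, with knockdown confirmed on the blot, would support PKN1 as a negative regulator of the WNT3A response.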